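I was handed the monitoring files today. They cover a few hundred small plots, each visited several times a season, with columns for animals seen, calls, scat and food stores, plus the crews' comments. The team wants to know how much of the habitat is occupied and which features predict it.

Collapsing those columns would let every misplaced call or stale dropping fill an empty plot. Should I keep only direct signs? No, calls cross boundaries, whereas mucus-bound scat can confirm a current resident. Certainty belongs to the individual observation.

So I'll use the comments to grade each record as ambiguous or unambiguous, letting scat fall on either side. Each sign gets its own detection probability at occupied plots, p, and at empty ones, f. Fixing f at zero for unambiguous records gives me confirmed plots, which lets the model tell the two apart.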